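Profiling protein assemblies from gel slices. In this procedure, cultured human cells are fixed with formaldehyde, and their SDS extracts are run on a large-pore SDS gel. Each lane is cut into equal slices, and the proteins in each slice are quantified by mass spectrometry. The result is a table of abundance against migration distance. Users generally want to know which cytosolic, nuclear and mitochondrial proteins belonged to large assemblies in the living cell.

Establish that fixation worked in each compartment before interpreting migration. SDS frees any subunit lacking a covalent link, so a protein near the bottom of the gel may have been fully assembled in the cell.

1. Choose a known complex for every compartment of interest. This matters most. Give the mitochondrial matrix its own control, because inner-membrane MICOS can hold while the small mitoribosomal subunit and matrix-facing Complex I come apart. Expect those two mainly in monomer slices, even after 6% formaldehyde for 30 minutes.
2. Titrate the fixative by immunoblot. Aim for most tubulin above dimer size and most GAPDH at or below tetramer size, which balances capture against excessive linking. Probe your compartment controls too, since these two markers are cytosolic.
3. Extract in 4% SDS at 37 °C or below, and load without boiling. Heat undoes the links, so reserve 95 °C for the cut slices.
4. Calibrate with denatured standards on the same gel, because unfolding alters apparent size.
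5. Divide the apparent mass of each peak by the protein's monomer mass. Values near one throughout a complex suggest dissociation. Omit values of about two or less when predicting interactions, along with unresolved material in the well.
6. Take the median of the pairwise Pearson correlations among subunit profiles, and inspect position too. Free proteins of similar mass share slices and can correlate well.
7. Run unfixed material on a native gel. If a complex is whole there but monomeric in the fixed lane, it probably received too few links, so report the native result. Other formaldehyde concentrations or NHS-diazirine reagents can be tried, but are unproven remedies.

The matrix warning rests on few complexes and on column separations, and its cause is inferred. Regard other matrix complexes as at risk, and repeat the controls for isolated mitochondria or a different crosslinker.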